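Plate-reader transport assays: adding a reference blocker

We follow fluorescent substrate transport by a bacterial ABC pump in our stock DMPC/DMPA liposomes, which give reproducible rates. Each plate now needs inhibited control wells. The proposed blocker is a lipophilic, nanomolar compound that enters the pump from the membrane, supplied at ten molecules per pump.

1. Also prepare native-like POPE/POPG (4:1) liposomes at the same lipid-to-protein ratio. Expect little block at tenfold excess in DMPC/DMPA, which can require around 30 times more compound, perhaps through poor penetration.
2. Titrate both from equimolar to at least 300-fold, because that estimate is thinly supported and shorter series may miss the response.
3. Preincubate for one hour at room temperature and normalize to each mixture's solvent wells, so that the curves are comparable.
4. Adopt lipids that retain transport and allow low-dose block, since heavy loading can disrupt vesicles.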